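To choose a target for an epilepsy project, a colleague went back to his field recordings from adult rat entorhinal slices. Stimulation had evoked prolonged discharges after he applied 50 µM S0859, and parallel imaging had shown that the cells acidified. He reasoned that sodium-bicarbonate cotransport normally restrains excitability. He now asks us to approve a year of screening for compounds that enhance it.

Hold the screen until the target is validated. This dose of S0859 can silence GABA-A receptors within minutes and leave glutamatergic currents running, so simple disinhibition could explain the discharges. Acidification settles nothing, since both actions can occur together. Potency in slices is uncertain, so he should measure isoguvacine-evoked conductance in tetrodotoxin, with and without the drug. He should then match any loss with gabazine and look for similar discharges. Approve the screen only if an independent manipulation, such as transporter knockdown, prolongs discharges while GABA-A conductance remains normal.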